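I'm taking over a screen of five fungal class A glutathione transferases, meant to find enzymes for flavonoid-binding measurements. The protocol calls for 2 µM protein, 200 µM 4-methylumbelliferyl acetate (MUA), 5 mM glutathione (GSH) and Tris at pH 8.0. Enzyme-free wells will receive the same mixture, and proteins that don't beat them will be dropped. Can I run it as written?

Spontaneous breakdown of the ester is the obvious worry, but the matched enzyme-free wells account for it. What bothers me is eliminating different proteins on one dose of an additive. When working ranges differ, a single dose misses some and makes them look incapable. Bacterial mutants can likewise seem to have lost indole's protection against an antibiotic when they merely need more or less indole than their parent.

My fixed dose is the GSH, so the error would be a shortlist missing perfectly usable enzymes.

The protocol needs a second arm. This class can hydrolyse MUA slowly in the absence of GSH, and its addition stimulates certain isoforms while extinguishing the signal from others. I can't tell beforehand which will be which. I'll add GSH-free reactions with their own blank, read both arms every minute for an hour, and judge them independently. A protein stays if its initial slope clearly exceeds the blank in either. The flavonoid titrations will then use inhibition of the GSH-free reaction.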